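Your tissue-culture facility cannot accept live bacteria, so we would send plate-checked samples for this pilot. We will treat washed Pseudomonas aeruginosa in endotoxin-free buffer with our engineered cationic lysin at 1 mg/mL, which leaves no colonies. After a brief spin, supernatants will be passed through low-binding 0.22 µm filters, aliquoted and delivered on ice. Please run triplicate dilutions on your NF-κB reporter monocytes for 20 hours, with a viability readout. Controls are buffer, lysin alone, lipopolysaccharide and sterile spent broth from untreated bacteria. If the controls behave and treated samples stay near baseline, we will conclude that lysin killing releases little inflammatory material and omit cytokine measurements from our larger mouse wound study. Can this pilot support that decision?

The decision requires a quiet reporter to mean that killing liberates little inflammatory material. Dead or unresponsive monocytes could give a false negative, but the viability readout and lipopolysaccharide control cover those possibilities. Buffer and lysin alone cover stimulation by the reagents.

The next question is whether released material would reach the cells in active form. A major stimulus from Pseudomonas is lipopolysaccharide, which is negatively charged, and cationic lysins generally cross the outer membrane by interacting with it. For a protein of roughly 30 kDa, 1 mg/mL is about 30 µM. Even a billion bacteria per mL, each carrying a few million lipopolysaccharide molecules, would supply only about 5 µM. The lysin could therefore be in excess, masking endotoxin or aggregating it with membrane fragments and DNA. Spinning and filtering would then remove those aggregates along with the dead cells. A low-binding filter reduces adsorption but still retains large particles.

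None of the controls tests this loss. Lipopolysaccharide and spent broth contain no lysin, while lysin alone has no bacterial material to capture. Every control could behave while the treated samples stayed near baseline despite extensive release. Spiking the finished filtrate could reveal masking, but would miss material already discarded.

That gap matters in a wound, where nothing is spun or filtered away. Dead bacteria and aggregates remain available to phagocytes, and bound endotoxin may become active as the lysin is diluted or degraded. Whether this would cause substantial inflammation is unknown, and a negative pilot would show only that the filtrate has little activity on these cells.

The pilot therefore cannot justify the omission, and the cytokine measurements should stay in the mouse wound study.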